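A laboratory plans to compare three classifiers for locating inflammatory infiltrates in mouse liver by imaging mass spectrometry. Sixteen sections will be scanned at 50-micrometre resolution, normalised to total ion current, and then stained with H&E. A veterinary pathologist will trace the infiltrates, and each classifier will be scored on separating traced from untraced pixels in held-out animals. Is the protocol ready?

The protocol uses a list of sightings as though it were a complete census. Wherever such a list has gaps, a correct detection in one of them is counted as a false alarm, and the scoring rewards instruments that miss the same things.

The sightings here are the tracings. A classifier that responds to untraced inflammation would seem unspecific, and might be rejected for being right. In breast tumour sections, pathologists' outlines can omit whole dense infiltrates. Whether this happens in these livers is only a suspicion, but it should be tested before untraced pixels are accepted as negative.

The laboratory should pool high-scoring untraced pixels from all three classifiers, taking each section's upper quartile plus 1.5 interquartile ranges as a starting cutoff. To these it should add equally many random other pixels and a set of traced ones. A second pathologist then grades the matching H&E crops on a three-point scale, in shuffled order and blind to their origin. If infiltrates were omitted, the candidates should exceed the random pixels in a one-sided rank-sum test and resemble the traced ones. The classifiers should then be rescored, once with reviewed pixels corrected and once with disputed pixels removed, before any is chosen.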